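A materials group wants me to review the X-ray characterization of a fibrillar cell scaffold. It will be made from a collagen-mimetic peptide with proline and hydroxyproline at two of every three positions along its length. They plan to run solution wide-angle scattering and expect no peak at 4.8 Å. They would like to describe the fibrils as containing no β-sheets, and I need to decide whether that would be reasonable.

An absent 4.8 Å peak would make me pause for a shortened sheet-forming peptide, since such fibrils can keep their sheets without showing it. There I would ask for infrared on the same preparation.

This backbone, though, is full of proline and hydroxyproline. Those residues lack the amide hydrogen, so the chain cannot make the hydrogen-bond pattern of a β-sheet. The missing peak means just what the group thinks it does. I will do the ordinary checks on background subtraction and sample position, then approve the description without requesting infrared.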